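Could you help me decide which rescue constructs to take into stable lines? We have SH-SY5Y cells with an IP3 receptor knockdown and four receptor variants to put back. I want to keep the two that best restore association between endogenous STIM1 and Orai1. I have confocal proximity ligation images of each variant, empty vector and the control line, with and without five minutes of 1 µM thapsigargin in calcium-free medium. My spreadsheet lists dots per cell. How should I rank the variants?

Your ranking depends on whether dot number captures the response, so settle that first. Store depletion gathers STIM1 and Orai1 at ER-plasma membrane junctions, and dots can enlarge without multiplying. Ranking by count could then discard a variant that works. Some labs see counts rise and others do not, for untested reasons, so let your own controls decide.

1. Set the variant images aside. Begin with the stimulated and unstimulated control line and single-antibody controls. Compared samples must have been processed together with identical amplification times, because amplification affects dot size.
2. Confirm that images are unsaturated, have several pixels across the smallest dot, and share the same plane selection or projection.
3. Outline cells without using the ligation signal, then subtract background.
4. Set one threshold per experiment from the single-antibody controls, making sure resting dots survive it.
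5. Run Analyze Particles in Fiji within each cell, with a minimum size to exclude noise. Omit watershed, circularity filters and tight upper size limits, which would split or remove enlarged dots.
6. Export count, total area and integrated intensity. Divide total area by count to obtain each cell's mean dot area in µm², leaving it undefined for cells without dots.
7. Fix as your primary readout whichever of count, area or intensity most reproducibly separates stimulated from unstimulated control cells. This decision matters most.
8. Now analyse the variants and empty vector identically. Calculate the stimulated minus unstimulated difference for each in every independent experiment. Rank variants by how far they restore that difference from the empty-vector level towards the control level.

Before making stable lines, check that area and intensity agree, that modest threshold shifts preserve the ranking, and that your favourites restore store-operated calcium entry. Area is a relative index of proximity, so do not convert it into numbers of rescued complexes.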